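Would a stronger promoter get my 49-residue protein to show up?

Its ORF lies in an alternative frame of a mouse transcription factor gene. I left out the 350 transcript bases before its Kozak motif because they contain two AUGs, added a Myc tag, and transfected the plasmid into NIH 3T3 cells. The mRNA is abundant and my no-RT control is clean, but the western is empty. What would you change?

I would put those 350 bases back before touching the promoter, since you already have plenty of RNA. Upstream AUGs do repress within a given leader, but deleting the whole region also discards any sequence that helps ribosomes recognize your start. You can lose more than you gain, leaving a message whose small ORF is mostly scanned past.

Run three plasmids side by side: your short one, one with the entire native leader, and one with that leader's two AUGs mutated. Leave everything downstream unchanged, and check Myc signal and mRNA for each. The third is your best bet for yield, while the second preserves the natural regulation. If a band appears, make sure it vanishes when you mutate the small ORF's start.

Do this in your 3T3 cells with DNA. A quick cell-free test could favor the very construct that fails in cells, and mRNA transfection could understate the difference.

This isn't established as a general rule, but two extra clones will tell you whether your gene benefits.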